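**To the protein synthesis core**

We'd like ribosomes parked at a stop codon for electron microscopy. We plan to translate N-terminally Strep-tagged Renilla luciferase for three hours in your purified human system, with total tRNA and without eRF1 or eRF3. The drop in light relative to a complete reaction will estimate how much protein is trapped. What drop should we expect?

**Reply**

You're closing one exit and watching total output, which stays high if another exit exists. Mouse nerves lacking two lidocaine-sensing channels, for instance, still secrete peptide at high doses through another mechanism.

Your ribosomes' alternative is probably to accept a mismatched tRNA and move on. You could overestimate the drop, and image complexes that have left your stop codon.

Be prepared for hardly any drop. Over hours, luciferase activity can remain nearly intact without release factors, while longer products accumulate. Labs report differing outcomes, so before making grids, blot a pilot from a neutral-pH gel, with and without RNase A, beside a known stalling construct. Peptidyl-tRNA should collapse to normal size if ribosomes stayed put. Bands that remain longer suggest readthrough.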